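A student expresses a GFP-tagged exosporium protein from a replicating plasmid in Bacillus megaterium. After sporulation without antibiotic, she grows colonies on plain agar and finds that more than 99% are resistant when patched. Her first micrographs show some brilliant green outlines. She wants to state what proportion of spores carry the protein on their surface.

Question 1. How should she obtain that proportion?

Answer 1. She should integrate the fusion in single copy at a neutral chromosomal locus, keeping its native promoter and ribosome binding site, and then count. After selecting a few hundred spores in brightfield, she scores fluorescence against an untagged control. She reports p = fluorescent spores / n, for n spores scored, with standard error sqrt(p(1 − p)/n), and repeats this with independent preparations.

Question 2. Why can the patch plates not supply the answer?

Answer 2. Resistance shows only that a viable spore carried the marker. Fluorescence also needs expression in the mother cell, followed by maturation, assembly and lasting attachment. Plasmid strains can leave many spores dark despite nearly perfect retention. The cause is unsettled, so segregation calculations cannot predict the fraction either.

Question 3. What should she expect after integration?

Answer 3. She should expect dimmer spores, with roughly nine in ten or more labeled. That guide rests on one species, and the plasmid's dark fraction has no established size, so she should count both strains to learn the difference.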